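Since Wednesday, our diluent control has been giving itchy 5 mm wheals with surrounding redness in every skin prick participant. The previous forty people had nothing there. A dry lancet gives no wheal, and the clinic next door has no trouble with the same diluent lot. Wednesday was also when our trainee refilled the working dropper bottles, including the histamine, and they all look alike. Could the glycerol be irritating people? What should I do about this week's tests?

Glycerol is very unlikely to be the cause. Your diluent bottle almost certainly has histamine in it from Wednesday's refill. Forty people and the clinic next door had no trouble with the diluent, and the negative dry lancet argues against dermographism or heavy technique. A 5 mm wheal is close to a normal positive control, so a swapped or wrongly filled bottle is likeliest, followed by carryover from a shared pipette or exchanged dropper.

Quarantine everything refilled on Wednesday, keeping it for checking. On two or three consenting volunteers who aren't taking antihistamines, prick the suspect diluent, unopened diluent, working histamine and fresh histamine side by side. If the suspect diluent wheals and the unopened one doesn't, the bottle is at fault. If the working histamine is also negative, the two were swapped, whereas if both working bottles wheal, histamine went into both. In the unlikely event that unopened diluent reacts too, compare it with saline and next door's bottle, using a fresh lancet each time. If the refill's sterility is doubtful, skip the suspect bottles and just confirm that fresh stock behaves.

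Treat all tests since the refill as invalid and repeat them. Don't subtract 5 mm or rescue the apparent negatives, because any allergen bottles filled in that session could be wrong too. Keep the original records, flagged, and withdraw any results already used for diagnosis or eligibility. Retest with a fresh set on the other forearm, after the usual antihistamine washout, or use specific IgE where skin testing can't be repeated. Log the deviation, tell the study lead, and reassure participants that an extra histamine prick has no lasting effect.

To prevent a repeat, use the manufacturer's dropper bottles where possible. Otherwise, fill new, colour-coded bottles one solution at a time, with a second person checking, and test both controls after each refill. Go easy on the trainee, as identical bottles would eventually have caught anyone out.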